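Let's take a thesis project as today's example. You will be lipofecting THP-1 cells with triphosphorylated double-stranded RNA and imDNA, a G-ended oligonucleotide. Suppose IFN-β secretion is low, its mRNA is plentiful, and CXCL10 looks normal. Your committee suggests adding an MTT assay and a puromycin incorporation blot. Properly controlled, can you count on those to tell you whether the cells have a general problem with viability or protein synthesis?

Yes, for that question you can, because they assess the things you are asking about. Without them, you would look at CXCL10, declare the cells healthy and report a specific interferon inhibitor. Yet in this very system, viability falls and translation shuts down globally. The interferon message is present but poorly translated, while the CXCL10 message stays on polysomes. We don't know how the oligonucleotide starts this, or how CXCL10 gets away.

Here is what you do. First, prepare matched sets of untreated cells, cells with RNA plus imDNA, and cells with RNA plus a T-ended control. Add a cycloheximide condition so that you know how a real shutdown looks.

Second, at 6 hours, give one set 1 µg/ml puromycin for 10 minutes. Puromycin is incorporated into growing protein chains. Lyse the cells, immunoblot for puromycin, and normalize each lane to total protein staining. A weaker signal with imDNA than with the T-ended control means less global translation. Don't substitute eIF2α or S6 phosphorylation blots, since both can be unchanged during shutdown.

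Third, run MTT on a separate set at 20 hours.

Now, the blot says nothing about individual transcripts. If you need to claim that CXCL10 escapes, you need an ultracentrifuge. Add 100 µg/ml cycloheximide at 8 hours, separate cytosolic lysate on a 10–50% sucrose gradient, and record absorbance at 254 nm. Spike four fractions with 1 ng/ml Gaussia luciferase RNA for normalization, and run RT-qPCR for the endogenous transcripts, since reporters can miss the effect. Look for polysome loss, with IFNB1 lighter and CXCL10 heavier than in the control.

Finally, decide. If translation and viability are both normal, examine retention, protein stability, assay interference or interferon-specific translation. If either falls while CXCL10 holds, report that impairment and stop using CXCL10 as your health control.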